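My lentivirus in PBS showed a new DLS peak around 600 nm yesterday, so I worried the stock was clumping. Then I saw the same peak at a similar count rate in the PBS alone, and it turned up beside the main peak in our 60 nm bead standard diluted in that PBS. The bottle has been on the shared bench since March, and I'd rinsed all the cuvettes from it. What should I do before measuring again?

Replace the PBS and use new cuvettes. A peak that appears in buffer alone and alongside the beads almost certainly comes from that bottle, probably microbial growth or precipitate, so you have no evidence yet that the virus is clumping.

1. Take fresh sterile PBS and pass it through a 0.1 or 0.22 µm filter, discarding the first millilitre. Don't rescue the old bottle, since filtering leaves microbial products behind.
2. Discard the rinsed disposable cuvettes. Disinfect any reusable ones, clean with detergent and rinse thoroughly with filtered water.
3. Measure the new PBS alone. Expect a low, steady count rate and no reproducible peak, comparing counts at the same attenuator setting.
4. Run freshly diluted 60 nm beads, which should give one peak with a PDI below about 0.1.
5. Make a fresh virus dilution, take three runs and compare with your earlier traces. Single virions are around 100 to 150 nm, but purified VSV-G vector can also cluster at 400 to 500 nm in clean PBS, where there's little serum protein to disperse it, and still be active.

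If the blank still shows the 600 nm peak, try filtered water in an unrinsed cuvette, then change the syringe, filter and tips in turn. If only the virus shows it, check whether the stock was resuspended in the old PBS. If so, keep it off your cells and use another lot, or test its sterility in antibiotic-free medium. Otherwise, aggregation becomes plausible, and a brief spin at about 2,000 g followed by repeat DLS and a titer will show whether it matters.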